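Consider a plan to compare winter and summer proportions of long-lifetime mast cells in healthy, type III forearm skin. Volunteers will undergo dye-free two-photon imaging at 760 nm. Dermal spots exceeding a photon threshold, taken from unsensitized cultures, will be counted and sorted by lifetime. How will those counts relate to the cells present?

Each count equals cells present times their chance of detection, which depends on brightness. In dermis, unlike those cultures, long-lifetime presumed mast cells are dimmer, by roughly 2.5-fold, so they may be undercounted. Check in skin whether their photon counts reach down to threshold or background. If so, try lowering the threshold or safely lengthening exposure.

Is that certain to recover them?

No. New objects could be elastin or other cells, so check size, shape, granularity and lifetime before counting. Adjust only if detection is marginal, and report shifting proportions as setting-dependent.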